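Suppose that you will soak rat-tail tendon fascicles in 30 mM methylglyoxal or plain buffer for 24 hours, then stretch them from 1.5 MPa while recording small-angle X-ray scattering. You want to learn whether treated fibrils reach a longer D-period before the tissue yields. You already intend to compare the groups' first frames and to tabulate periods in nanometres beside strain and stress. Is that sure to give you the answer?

**Question 1. Why does this experiment need more than fibril strain?**

Under these conditions, methylglyoxal leaves the starting period, D₀, nearly 2 nm shorter than in controls, despite the common pre-stress. Strain is (D − D₀)/D₀, so a treated fibril that arrives at exactly the same period as a control shows about three percentage points more of it. Neither strain nor D − D₀ can tell a shorter start from a longer finish.

**Question 2. How should the plan be carried out?**

Keep hydration the same in both groups, and read D₀ from the first frame of every run. Judge the group difference against your measurement precision and against the controls' extension to yield, which is only 2–3 nm. A shift within precision, or small beside that extension, would leave ordinary strain adequate, but expect a large one here.

Next, locate yield on each tissue stress–strain curve with a 0.2% strain offset, and read absolute D there. Taking every difference as treated minus control, calculate Δextension = ΔD_yield − ΔD₀. If ΔD₀ were −1.8 nm and ΔD_yield were −0.4 nm, treated fibrils would have extended 1.4 nm more while finishing at a shorter period. Record the stress as well, because matching periods do not imply matching loads.

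**Question 3. Is the plan sure to work?**

For the question asked, yes, to within the precision of your data. The split between start and finish is arithmetic, so it holds even though the cause of the shortening is unknown. It will not settle what the extra strain means. Much of it may be the initial shortening being pulled out again, or the shorter period may be a true new rest length, making the extra strain real extensibility.

Go ahead, report both terms with strain and stress, and say that treated fibrils reach a longer period only if their absolute D is longer.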